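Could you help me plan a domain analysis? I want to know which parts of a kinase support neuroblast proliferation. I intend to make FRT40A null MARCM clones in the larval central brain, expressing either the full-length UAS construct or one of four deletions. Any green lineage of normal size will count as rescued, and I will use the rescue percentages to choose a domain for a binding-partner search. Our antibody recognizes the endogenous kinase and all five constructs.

Your rescue score needs a genotype behind it. In this tissue, neuroblasts often shut off tub-GAL80 while keeping the transgene, producing green lineages that still have a wild-type kinase allele. Even a dead construct could appear to rescue.

Your antibody cannot separate endogenous from transgenic protein, so the first thing to try is a GAL4-independent marker, such as ubiquitously expressed RFP, distal to FRT40A on the GAL80 arm. Score rescue only in green lineages that have lost it, and treat your no-construct control identically.

While rebuilding that arm, put two tub-GAL80 copies beyond the FRT, and keep GAL4 to one copy. An extra GAL80 reduces or eliminates stray labeling in reporter lines, but your crosses may retain some.

For each cross, tally neuroblast clones in roughly 20 unshocked and 20 shocked sibling lobes, holding age, diet and rearing temperature equal. Frequent unshocked clones call for a shocked, FLP-free group too. Don't subtract them, as some may be real products of leaky FLP.

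Choose your domain from the percentages among RFP-negative clones.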